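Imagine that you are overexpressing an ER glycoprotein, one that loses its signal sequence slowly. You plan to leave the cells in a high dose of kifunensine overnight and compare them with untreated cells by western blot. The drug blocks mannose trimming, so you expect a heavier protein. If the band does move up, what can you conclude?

You can conclude that it migrates more slowly. Mannose is a sensible first expectation, but a gel does not tell you which modification moved a band. With tagged human EDEM1 overexpressed in 293 EBNA cells, long, high-dose treatment can produce a gap that remains after the N-glycans are gone. Mannose on glycans you have removed cannot explain that.

We don't know what does. Perhaps the drug delays signal sequence cleavage, or perhaps the protein gains some other modification. Nor should you assume your protein behaves this way. You should check, and it costs two extra lanes.

Denature your control and treated lysates, split them, and digest half of each with PNGase F as the manufacturer directs. Run everything on the same gel, with similar amounts of target in the two digested lanes, side by side. If those bands differ, repeat with more enzyme.

Then let those lanes decide. When they match, attribute the shift to N-glycans and stop. When complete digestion leaves them apart, report that something besides N-glycan mannose contributes.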